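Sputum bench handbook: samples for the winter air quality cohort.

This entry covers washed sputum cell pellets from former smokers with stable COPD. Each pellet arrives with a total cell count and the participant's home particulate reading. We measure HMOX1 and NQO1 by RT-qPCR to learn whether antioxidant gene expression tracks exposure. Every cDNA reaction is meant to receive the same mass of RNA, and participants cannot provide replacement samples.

1. Aliquot about one million cells, because heavier loads have not been validated.
2. Add 350–600 µL of Buffer RLT Plus, with enough to cover losses among the beads.
3. Vortex with mixed 0.5 and 1.0 mm ceramic beads for a full 5 minutes. Never substitute a shredder column. Bacteria in sputum probably withstand buffer and shredding, so their DNA reaches the eluate and makes the RNA concentration read too high.
4. Spin at 12,000 × g for 1 minute to settle beads and debris.
5. Apply the supernatant to the RNeasy Plus gDNA eliminator column, which can now capture the freed bacterial DNA. Other extraction chemistries may leave it behind even after beads.
6. Purify the flow-through without DNase. A short digestion would not replace step 3, and long or repeated ones damage RNA.
7. Verify the procedure on pellets split with and without beads, as its evidence base is small. Use universal bacterial primers on RNA without reverse transcription, after checking that the polymerase alone gives no band. Human-gene controls miss bacterial DNA.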